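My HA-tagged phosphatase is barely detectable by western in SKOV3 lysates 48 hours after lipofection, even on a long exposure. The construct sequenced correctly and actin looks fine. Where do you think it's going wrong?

Low transfection efficiency is my first suspect, as SKOV3 can be awkward to lipofect and actin only confirms loading. Repeat with a GFP well, transfect your construct into HEK293T alongside, and include a known HA-tagged lysate on the blot.

If few SKOV3 cells turn green, fix delivery. Transfect at 70 to 80% confluence, trying 2, 3 and 4 µL lipid per µg with 2 µg DNA per 6-well well. Electroporation or lentivirus is the fallback.

If GFP is good and the HA control is strong, the phosphatase may be toxic or unstable. Harvest at 24 hours, including floaters, and give a duplicate well 10 µM MG132 for the last 4 to 6 hours. Rescue by MG132 suggests degradation, so try moving the tag to the other end. Better expression of a catalytically dead mutant suggests toxicity, which calls for an inducible vector.

A weak HA control points to the blot, so try fresh antibody and check transfer with Ponceau. If only your construct is faint, even in HEK293T, check the promoter, Kozak sequence and tag frame, which are easy to overlook when verifying an insert.

It's also worth lysing one well directly in hot SDS sample buffer, since some phosphatases stay in the pellet after mild lysis.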